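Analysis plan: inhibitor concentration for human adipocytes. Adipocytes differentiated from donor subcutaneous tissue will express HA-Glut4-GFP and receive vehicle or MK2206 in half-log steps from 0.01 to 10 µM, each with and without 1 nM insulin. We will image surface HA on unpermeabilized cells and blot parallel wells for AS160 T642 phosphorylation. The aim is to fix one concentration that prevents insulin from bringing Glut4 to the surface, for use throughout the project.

These two measurements arise at different stages of the response: the band reports one site on one Akt substrate, while surface HA reports the trafficking outcome. MK2206 can eliminate that outcome with much of the phosphorylation intact. Requiring an empty lane would therefore select an excessive concentration, so blots will serve only to document Akt engagement.

**Primary analysis.** We will average background-corrected HA/GFP over about 50 cells per condition in at least three experiments. At each concentration, the surviving response will be:

(insulin with MK2206 − MK2206 alone) / (insulin with vehicle − vehicle alone).

We will select the lowest concentration giving 0.10 or less, whatever its band intensity.

**Acceptance criterion.** At that concentration, cells expressing resistant Akt2-W80A near endogenous levels must reproduce the uninhibited insulin dose-response. The mutant must also leave drug-free responses unchanged. Failed rescue will prompt investigation of off-target effects or mutant inhibition, particularly above 1 µM.

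**Uncertainty.** The rationale comes from one mouse adipocyte line, and laboratories report mixed findings. We will plot both readouts against concentration to check whether they separate in human cells.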